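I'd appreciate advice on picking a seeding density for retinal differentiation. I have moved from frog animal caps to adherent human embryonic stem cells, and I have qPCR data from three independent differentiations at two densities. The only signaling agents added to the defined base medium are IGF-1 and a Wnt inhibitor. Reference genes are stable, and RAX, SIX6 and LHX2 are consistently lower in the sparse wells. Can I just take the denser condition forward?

Yes. Weak eye-field expression would make me question the recipe if it blocked BMP and Activin/Nodal together. That combination favors retina in frog caps, where truncated BMP receptor alone can hit both pathways, but it can repress these genes in adherent human cultures. Reports conflict, so compare with and without Activin/Nodal inhibition if you ever introduce it.

Your medium contains no inhibitor of either pathway. Calculate ΔΔCt within each differentiation, treat the three runs as your replicates, advance the denser condition, and confirm retinal identity by staining as usual.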